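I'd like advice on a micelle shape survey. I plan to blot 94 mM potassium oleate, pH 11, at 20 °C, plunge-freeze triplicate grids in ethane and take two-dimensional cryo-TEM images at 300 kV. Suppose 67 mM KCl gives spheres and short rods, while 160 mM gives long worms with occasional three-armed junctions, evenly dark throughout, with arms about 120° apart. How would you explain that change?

Added KCl screens repulsion between the oleate carboxylates, so each headgroup occupies less area and the packing favours lower curvature. Spheres give way to cylinders, and the highly curved end caps become increasingly costly. The micelles shed ends by growing longer and, eventually, by joining an end to the side of another worm. At pH 11 the oleate is almost fully ionised, so protonation need not be invoked.

Because your images are projections, worms at different depths could look connected. However, a crossing normally has four arms, arbitrary angles and a darker spot where the two thicknesses add. A false three-armed junction would require one worm to end just over another, and would usually look like a T with a darker overlap. Repeated, evenly dark junctions near 120° are very unlikely to arise that way. Blotting can align worms and slightly concentrate the sample, but both salt levels receive the same treatment, so that is a poor explanation for the change.

I would read this as salt-driven growth from spheres and short rods into wormlike micelles, with genuine Y-shaped branches beginning to appear by 160 mM KCl. The 120° angles are what you would expect when three equivalent arms meet under balanced tension.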